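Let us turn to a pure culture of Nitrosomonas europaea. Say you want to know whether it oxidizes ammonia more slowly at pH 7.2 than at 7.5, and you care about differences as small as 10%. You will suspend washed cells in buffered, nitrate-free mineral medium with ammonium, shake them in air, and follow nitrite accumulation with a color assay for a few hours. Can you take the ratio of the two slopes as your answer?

A small pH step and a small effect ought to ring a bell. We know of a lake where this same step lowers ammonia oxidation by 10–15% if you calculate from the initial ¹⁵NH₄⁺ label fraction, and does not lower it if you use ¹⁵NO₂⁻ isotope dilution. Each of those methods has an assumption. The first takes the ammonium label to be constant, and the second takes all new unlabeled nitrite to come from ammonia. In such water, you would measure the ammonium label at the outset and the finish, then recalculate before speaking of inhibition.

Now look at what we are measuring. It is total nitrite, by color. An ammonium ion released by a cell counts exactly like one you supplied, and no label fraction appears anywhere. There is also no nitrate to reduce, and there are no nitrite oxidizers to remove the product. You can proceed in the normal way.

First, wash the cells and split one suspension between the two media, so that cell density and total ammonium match. Include a cell-free flask at each pH as a blank. Second, hold all the flasks at one temperature and keep them well aerated. Third, withdraw five or six samples over a period short enough that growth is negligible, and remove the cells promptly. Check pH at the end, because ammonia oxidation produces acid.

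Fourth, add Griess reagent and read the absorbance near 540 nm against nitrite standards made in the same medium. Fifth, subtract the blanks and fit nitrite against time over the linear range. The fractional slowdown is one minus the slope at 7.2 divided by the slope at 7.5. Finally, repeat with independently grown cultures to get a confidence interval.

So yes, use the ratio of the slopes, and report it as this culture's response to pH.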